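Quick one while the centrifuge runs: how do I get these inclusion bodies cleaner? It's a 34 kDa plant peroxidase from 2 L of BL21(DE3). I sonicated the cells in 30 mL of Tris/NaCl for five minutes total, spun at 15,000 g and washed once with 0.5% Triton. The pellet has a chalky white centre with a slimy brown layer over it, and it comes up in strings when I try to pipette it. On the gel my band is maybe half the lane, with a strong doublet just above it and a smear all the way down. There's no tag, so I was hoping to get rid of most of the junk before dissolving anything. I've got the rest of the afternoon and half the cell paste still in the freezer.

Lyse the pellet again with lysozyme and DNase, then wash it harder. The strings are DNA, the brown slime is membrane and unbroken cells, and the white centre is your inclusion bodies. The doublet is probably the outer membrane proteins OmpF and OmpA.

Scrape off the brown layer and resuspend the rest in 40 mL of 50 mM Tris pH 8, 100 mM NaCl, 1 mM EDTA with 0.5 mg/mL lysozyme. After 20 minutes at room temperature, add 5 mM magnesium chloride, 1 mM calcium chloride and 20 µg/mL DNase I, and leave for another 20 minutes or until it stops stringing. Sonicate on ice for three minutes of actual pulse time, then spin for 15 minutes at 8,000 g, which brings down less membrane. Without DNase, just sonicate until it pipettes freely.

Wash twice in 40 mL of Tris/NaCl with 2% Triton and 10 mM EDTA, since Triton removes outer membrane poorly without EDTA. Follow with one wash in buffer with 1 M NaCl for residual nucleic acid and one in plain buffer, spinning for 10 minutes at 15,000 g each time. Disperse the pellet completely with a homogeniser or brief sonication, because lumps don't get washed. Allow about three hours altogether, then freeze the pellet.

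Run the washes, scrapings and final pellet on a gel before discarding anything. If the doublet persists, try 1% deoxycholate or 2 M urea on a small portion, checking that your band stays insoluble. Around 70 to 80% purity is usually enough to refold, and ion exchange afterwards will clean it up without a tag.

Leave the other half of the paste frozen until you've seen that gel. When you do use it, resuspend at 10 mL per gram and include both enzymes from the start, as 30 mL probably made too thick a suspension.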